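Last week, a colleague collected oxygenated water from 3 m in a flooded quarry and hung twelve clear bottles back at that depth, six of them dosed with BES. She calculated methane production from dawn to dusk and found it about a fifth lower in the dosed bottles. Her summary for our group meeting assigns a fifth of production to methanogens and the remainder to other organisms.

The split does not follow from these measurements. Besides inhibiting methanogens, BES can drive up methane production from other sources in sunlit, oxygenated water, sometimes enormously. Her difference represents methane suppressed minus methane stimulated, so methanogens could account for far more than a fifth. She should rerun the bottles and measure mcrA transcripts at dawn and dusk, particularly in the undosed set. Expression combined with the decrease would show support for some methanogen involvement, though it would not fix the share. For now, her summary should say that BES reduced net production by about a fifth.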